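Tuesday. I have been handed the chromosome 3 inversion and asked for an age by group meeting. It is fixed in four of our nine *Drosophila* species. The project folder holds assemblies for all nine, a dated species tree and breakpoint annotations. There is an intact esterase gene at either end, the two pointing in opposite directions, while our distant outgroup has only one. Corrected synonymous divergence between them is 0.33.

With r = 0.011 per site per million years, T = K/(2r) gives 15 million years. But what event am I dating? That is when the genes duplicated. It applies to the inversion only if staggered breaks produced both at once. Two intact esterases make me suspect a tandem pair that was split later. The outgroup cannot settle this, since the pair could have formed after it branched off. Nor can I just prefer the one-event story, because breaks between duplicates are too common to dismiss.

So I will start with the species tree. The inversion falls between the four carriers' common ancestor and their split from the nearest noncarrier, although ancestral polymorphism could make it older.

Next I will align both ends against the uninverted arrangement, looking for shared intergenic DNA or gene fragments. I will also build an esterase tree and check close noncarriers for adjacent copies, which would put duplication first.

I will adopt 15 million only if it fits the interval and the structure indicates staggered breaks. Otherwise my slide shows the interval, with 15 million as an approximate ceiling that assumes no later gene conversion.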